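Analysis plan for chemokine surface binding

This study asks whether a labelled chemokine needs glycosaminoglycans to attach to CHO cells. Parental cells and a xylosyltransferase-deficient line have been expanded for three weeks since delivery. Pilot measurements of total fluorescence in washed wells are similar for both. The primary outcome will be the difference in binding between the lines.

Interpretation will be conditional on same-day flow cytometry of live cells stained for heparan sulfate (HS), read against secondary-only controls. HS-producing cells can dominate a recently acquired mutant stock within weeks, erasing a real difference in well averages. Because the frequency of this failure is unknown, every run will be checked.

If the mutant contains a positive subpopulation, equal binding will be reported as inconclusive. We will subclone at 0.5–1 cell per well and repeat with verified negative and positive clones. HS independence will require equal binding above background to uniformly negative cells and their positive counterparts.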